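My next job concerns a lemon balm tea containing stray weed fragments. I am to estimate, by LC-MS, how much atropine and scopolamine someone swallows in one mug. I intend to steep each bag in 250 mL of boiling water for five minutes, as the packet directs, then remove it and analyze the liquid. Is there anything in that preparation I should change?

The quantity wanted is the amount in the mug. That makes steeping part of what I am measuring, and whatever remains in the bag is rightly left out of the answer.

I would question water if I were developing a citrate QuEChERS extraction for the dry leaves. There, a one-to-one mix with acetonitrile gives weaker peaks from spiked tropane alkaloids than acetonitrile does on its own. Whether that reflects alkaloid left in a discarded layer or suppressed ionization, it gives me no reason to alter a brew. An acetonitrile extract of the leaves would not tell me what a person drinks.

So I need ordinary good practice. I'll brew several bags separately, since weed fragments are unevenly spread, and keep time, temperature and draining consistent. I'll measure the volume left after each bag comes out, calibrate in blank lemon balm infusion, and run my usual internal standards and controls. Concentration multiplied by recovered volume gives the amount per mug. I'm going ahead with boiling water, just as the packet says.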